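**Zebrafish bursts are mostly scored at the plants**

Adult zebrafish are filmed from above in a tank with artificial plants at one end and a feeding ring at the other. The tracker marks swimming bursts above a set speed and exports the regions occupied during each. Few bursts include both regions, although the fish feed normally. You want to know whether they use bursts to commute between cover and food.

**Likely cause:** The tracker keeps only the fastest part of a swim. The slow departure and final glide are dropped, so a crossing can look like activity at the plants.

**Fix:** Take positions from 1 s before each burst until 1 s after it, and reassign it to plants, ring, both or neither. Report the original and new labels, using the new ones to judge routes. This margin may not suit your fish, so compare it with the video and repeat with half and double the value.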